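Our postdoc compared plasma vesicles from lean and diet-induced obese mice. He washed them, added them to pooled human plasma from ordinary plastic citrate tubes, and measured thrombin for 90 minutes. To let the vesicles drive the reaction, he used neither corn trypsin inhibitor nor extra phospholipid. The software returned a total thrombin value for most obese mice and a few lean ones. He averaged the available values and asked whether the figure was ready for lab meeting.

The figure is not ready, because the missing mice are probably those with the weakest vesicles. His two omissions were right, but the pool's tissue factor pathway inhibitor (TFPI) still slows weak reactions until they repeat poorly and fail to finish. Averaging the remainder flatters the lean group. Switching to peaks will not help, since unfinished curves lack the alpha-2-macroglobulin correction and read too high.

He should block TFPI and rerun every mouse. The pool is human, so he needs inhibitory anti-human TFPI antibodies. He should incubate thawed plasma with them for 15 minutes at 37°C, starting his titration at 100 µg/mL, and use that plasma in the calibrator wells too.

The pool itself should be recollected in low-contact-activation citrate tubes, such as Sarstedt Monovette, with the first tube discarded. Plastic alone does not guarantee a quiet blank once this brake is removed.

The support for this comes from human vesicles, so he should first check that lean-mouse curves return to baseline and treated blanks stay flat. He can then compare peaks.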